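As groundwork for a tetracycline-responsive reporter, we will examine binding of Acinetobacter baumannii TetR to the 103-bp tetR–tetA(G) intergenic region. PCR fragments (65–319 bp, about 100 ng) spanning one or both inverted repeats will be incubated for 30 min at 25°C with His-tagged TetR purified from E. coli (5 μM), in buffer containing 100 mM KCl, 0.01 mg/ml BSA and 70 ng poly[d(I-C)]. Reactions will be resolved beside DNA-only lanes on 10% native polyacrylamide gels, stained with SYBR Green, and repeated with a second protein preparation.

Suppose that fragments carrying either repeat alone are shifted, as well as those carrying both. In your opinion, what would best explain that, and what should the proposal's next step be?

A TetR dimer recognises one inverted repeat, with each DNA-binding head contacting a half-site. Classical divergent tetR–tetA regions contain two such operators, and each can bind a dimer without the other. Shifts of fragments carrying either complete repeat are therefore expected.

The competing explanation is nonspecific binding at high protein concentration. Assuming a 20 µl reaction, 100 ng of these fragments is roughly 25–120 nM, against 2.5 µM dimer if the stated concentration refers to monomer. That is a twentyfold to hundredfold excess, and 70 ng of poly[d(I-C)] could absorb only a small part of it. DNA-only lanes and a second preparation would not expose such binding. To account for the whole result, however, ordinary DNA would need to form complexes of micromolar affinity in 100 mM KCl that survive electrophoresis, while at least one repeat in the expected operator position was inactive. Tet repressors discriminate strongly in favour of their operators, and weak complexes tend to dissociate or smear in the gel. Some background binding is plausible, but it is a less likely source of discrete shifts.

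The excess matters more for comparing the sites. Operators with dissociation constants of 1 nM and 100 nM would both appear saturated, so similar shifts cannot establish equal affinity or reveal cooperativity.

The best explanation is that each repeat is a separate operator sufficient to bind TetR. The next step should be to titrate protein from low nanomolar concentrations upwards against each operator, using less DNA and a labelled probe if necessary. A matched fragment with the repeat scrambled will confirm sequence recognition in the same experiment. Release by tetracycline or anhydrotetracycline should then be tested with a few millimolar Mg²⁺, since the inducer is the magnesium–drug complex, before the intact region is taken into the reporter.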